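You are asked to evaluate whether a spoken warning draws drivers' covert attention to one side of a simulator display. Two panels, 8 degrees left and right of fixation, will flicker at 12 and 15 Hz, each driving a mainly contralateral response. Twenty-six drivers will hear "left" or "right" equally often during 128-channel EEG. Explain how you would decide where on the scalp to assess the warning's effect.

Model answer. A response is serving as a reporter for something that modifies it, and the two need not share a location. Measuring at the maximum assumes that the modifier works like a volume control, leaving the spatial pattern intact. Should the pattern change shape, the greatest difference may fall where the response is fairly weak.

The reporter here is each panel's flicker response, and the modifier is attention. Attention sometimes increases the contralateral peak, but its effects on power and phase coherence can instead appear on the same side as the stimulus, possibly because the response spreads. An analysis confined to the strongest electrodes could thus dismiss a warning that works. Choosing them from pooled conditions prevents circularity, but leaves this risk untouched.

I would therefore test the whole scalp. After discarding the first 0.5 seconds of flicker, I would Fourier transform detrended segments lasting a whole number of seconds, so that both tags complete whole cycles. For each driver and panel, I would subtract evoked power when the other side was named from power when that panel's side was named.

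These maps go into a cluster-based permutation test, with neighbours linked across the midline. Adjacent, same-signed paired t-values passing p < .05 are summed. At least 1,000 random sign flips of drivers' entire maps give a distribution of maximum absolute sums, against which I would judge each observed cluster at .025, allowing for two panels.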